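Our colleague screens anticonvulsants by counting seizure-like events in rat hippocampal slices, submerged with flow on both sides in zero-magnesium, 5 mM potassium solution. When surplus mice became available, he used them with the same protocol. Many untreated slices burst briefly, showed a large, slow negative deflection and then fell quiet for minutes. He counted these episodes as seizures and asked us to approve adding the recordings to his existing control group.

The recordings should not be pooled, because changing species changes which event this preparation produces. With two-sided flow, expect spreading depolarization in roughly four-fifths of mouse slices, whereas submerged rat slices rarely show it. Both events begin with similar bursts, so counting bursts confuses them. He should rescore the two separately. A shift near −3 mV with a slowly traveling optical wave indicates spreading depolarization, while seizure-like events usually shift the potential by less than 1 mV. For the screen itself, he should return to rats, where about three-quarters of slices give seizure-like events.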